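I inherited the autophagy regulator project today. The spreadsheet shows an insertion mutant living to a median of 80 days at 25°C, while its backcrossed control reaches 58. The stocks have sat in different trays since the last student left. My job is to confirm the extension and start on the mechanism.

Eighty days is ordinary for healthy flies, so why do my controls manage only 58? Matching backgrounds doesn't match infections. Silent Nora virus is widespread and might fake a 30–60% gain, although the evidence is thin enough that I must check here.

I'll test three-week-old flies from both trays by RT-qPCR. Any positive means bleaching embryos from both (3%, three minutes), with two minute-long distilled water rinses. Their bacteria must come from fresh food, without untested droppings. Because flipping can reinfect them, I'll retest two generations later and in every aged cohort. The mechanism can wait until clean flies show the gap.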